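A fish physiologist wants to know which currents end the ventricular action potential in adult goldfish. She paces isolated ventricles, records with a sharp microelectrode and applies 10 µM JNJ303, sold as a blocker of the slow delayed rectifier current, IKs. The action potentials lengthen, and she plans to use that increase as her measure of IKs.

The drug's label comes from mammalian channels, and this is a fish. JNJ303 barely blocks zebrafish Kv7.1/KCNE1, the IKs channel, yet prolongs zebrafish action potentials, probably through another target. Goldfish may differ, so test the attribution.

Measure duration at 25% and 80% repolarization (APD25 and APD80), alongside time-matched controls. For each heart, calculate APD80 − APD25, which estimates late repolarization. IKs block should lengthen this interval and lower APD25/APD80. An early delay increases APD80 too, but leaves the interval unchanged.

Shape cannot separate IKs from the rapid current, IKr. Therefore, block IKr with 10 µM E4031 for 30 minutes, confirm a stable baseline, and add JNJ303 while maintaining E4031. An IKs effect should grow, because repolarization now depends more on that current.

Finally, voltage clamp oocytes expressing goldfish Kv7.1, with and without goldfish KCNE1, to check block at the working concentration. Credit IKs when all three tests agree. An early delay with unchanged late repolarization suggests another target, although a few hearts may not reveal a small late effect.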